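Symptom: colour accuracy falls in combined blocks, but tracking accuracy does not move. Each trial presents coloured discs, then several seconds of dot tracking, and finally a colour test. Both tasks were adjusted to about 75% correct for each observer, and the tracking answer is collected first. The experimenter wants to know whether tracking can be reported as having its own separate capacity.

Likely cause: tracking is enclosed within the memory delay. Colours must survive the entire tracking episode, and observers may favour the moving dots, leaving memory to bear the loss. Neither calibration nor taking the tracking answer first removes this imbalance.

Fix: rebuild the trial around a common start and finish. Present the colours and the rings marking the targets together for about 1.2 seconds. Remove the rings, whiten the discs and move the dots. When motion stops, display the tracking probe and the colour probe at once. Only afterwards, request one answer at random. Keep these displays for single-task blocks, naming the set to ignore.

Verification: gather about 250 answers per task and load from each observer. For both tasks, subtract dual-task log odds correct from single-task log odds correct. Inspect each person, because averages can conceal different strategies.

Limits: support for this fix comes from few observers, and the separate contribution of timing is uncertain. You can check it by running both schedules with the same targets and one response.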